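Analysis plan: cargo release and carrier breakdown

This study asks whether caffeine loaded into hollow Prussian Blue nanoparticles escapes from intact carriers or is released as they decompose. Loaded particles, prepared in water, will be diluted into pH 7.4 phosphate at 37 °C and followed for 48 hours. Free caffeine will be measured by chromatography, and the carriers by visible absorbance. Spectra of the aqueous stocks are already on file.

Carrier loss will be defined as L(t) = 1 − A(t)/A(0), where A(0) is the same replicate in prewarmed phosphate, read within one minute of mixing. All values will be corrected with a warm buffer blank and taken at one wavelength, the peak in phosphate.

The stock spectra will not supply A(0). Moving from water to pH 7.4 causes a reversible blue shift and an absorbance drop of around one fifth within seconds. Counted as loss, this would look like a burst of carrier breakdown, and any early caffeine leakage would be wrongly attributed to decomposition.

Because the step is uncharacterized for hollow particles, no fixed correction will be used. We will read repeatedly during the first minutes and extrapolate to mixing if decay is rapid. A fresh aliquot will be returned to the stock's pH to test for spectral recovery after volume correction. The pH will be monitored throughout.

We will then plot the fraction released against L(t). Substantial release while L remains near zero will support escape from intact carriers. Release that tracks L will be consistent with breakdown, without proving it.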